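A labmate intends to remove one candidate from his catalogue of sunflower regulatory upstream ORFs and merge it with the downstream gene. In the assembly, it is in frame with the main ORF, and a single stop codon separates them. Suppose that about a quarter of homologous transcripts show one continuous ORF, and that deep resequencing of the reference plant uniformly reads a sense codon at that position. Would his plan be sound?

A real regulatory uORF in flowering plants can be joined to the main ORF in about a quarter of homologous transcript records, as is known for one family. When database fusions are the only evidence, they therefore cannot establish misannotation. The workable default is then to calculate fused / (fused + separate), keep conserved candidates below 0.3, and leave widely fused or borderline ones undecided.

Here, though, there would be direct evidence about the sunflower sequence itself. If the plant used for the assembly has a sense codon at that position, the stop is an assembly error. Without it, the candidate runs straight into the main ORF in the same frame, and there is no separate upstream ORF to assess. A score under 0.3 does not rescue it, since fragments can pass that filter, and a reporter assay is unnecessary.

His plan is sound. He should correct the sequence, extend the main coding region to include the candidate, and remove it from the catalogue as a protein fragment.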